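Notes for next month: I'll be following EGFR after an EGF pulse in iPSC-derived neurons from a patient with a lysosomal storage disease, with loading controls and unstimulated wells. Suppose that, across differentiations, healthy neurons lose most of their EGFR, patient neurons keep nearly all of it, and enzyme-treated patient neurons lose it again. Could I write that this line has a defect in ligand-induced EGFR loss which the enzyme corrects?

EGFR itself would be abnormal here, and that decides it. I'd need the coxsackievirus and adenovirus receptor (CAR) if I were taking normal EGFR loss as an all-clear, since homozygous L176F MPS VII neuron cultures hide a correctable CAR defect behind normal EGFR curves. But a controlled EGFR assay can demonstrate a defect and a rescue, and my sentence claims nothing about other receptors. No CAR result could overturn it. I'll normalize to loading and time zero, compare the three groups, and write the EGFR claim as planned if the curves separate.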